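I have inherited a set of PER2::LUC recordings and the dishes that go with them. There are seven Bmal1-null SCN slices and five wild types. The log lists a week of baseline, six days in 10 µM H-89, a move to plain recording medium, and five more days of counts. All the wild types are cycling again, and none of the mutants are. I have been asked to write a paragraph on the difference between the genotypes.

The log shows only one medium change since the drug. That matters because Bmal1-null slices given prolonged H-89 typically remain arrhythmic at this stage and resume after another change. It is tempting to reason that a reversible inhibitor must be gone if the wild types are back, but that does not tell me whether a network without cellular clocks will restart.

The paragraph has to wait. Today I will shift every insert, including controls, onto 1.2 mL of fresh, warm, drug-free medium with 0.1 mM luciferin in a new dish. I will seal them and record at 36 °C for a week or longer. Then I will detrend and look for successive peaks comparable in spacing to each slice's pretreatment record, ignoring any isolated initial bump.

I will give recovery counts for both changes. Since the evidence for this behavior is sparse and its cause unknown, I won't attribute a restart to drug clearance. Our next run should include vehicle slices and mutants moved into fresh H-89, to check handling effects.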